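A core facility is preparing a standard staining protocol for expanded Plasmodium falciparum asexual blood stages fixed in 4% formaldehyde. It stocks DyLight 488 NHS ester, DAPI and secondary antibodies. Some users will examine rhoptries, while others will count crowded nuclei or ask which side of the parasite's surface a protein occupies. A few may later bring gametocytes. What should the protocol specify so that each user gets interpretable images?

A shared protocol needs two versions of the counterstain, chosen according to the structure of interest. NHS esters react with amines, so protocols usually exclude BSA from the dye solution. In these cells, dye in plain PBS highlights protein-dense structures, including rhoptries and the centriolar plaque. The same dye in 3% BSA/PBS outlines the red cell membrane, parasite plasma membrane and nuclear membrane. Whatever chemistry lies behind the difference, a protocol offering only PBS would deny users the clearer boundaries.

Begin by asking what the user must see. Assign plain PBS to dense organelles and 3% BSA/PBS to outlines. Anyone needing both should stain separate gel pieces.

For outlines, take the expanded, blocked gel after any primary antibody incubation. Dilute the dye to 10 µg/mL in 3% BSA/PBS with the secondary antibodies and DAPI, and incubate for 2.5 hours at room temperature, protected from light. State prominently that BSA belongs in this mixture. A gel that meets BSA only during blocking still shows the protein-dense pattern.

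Require users to log the diluent with each image and hold it constant within a comparison. Figure legends should describe the rims as outlines, without claiming that they report lipid.

Users counting nuclei in segmented schizonts can subtract the BSA-diluted NHS channel from DAPI, generate 3D surfaces with an automatic threshold and inspect them. DAPI alone might serve equally well, so they should try both on a few cells. Subtraction earns its place only by matching manual counts better without eroding nuclei.

Gametocytes need a preliminary comparison, as does any other species, dye or fixative. Stain two pieces of one blocked gel at 10 µg/mL, one in each diluent, image with matched settings and choose BSA if the cell and nuclear rims are clearer. For routine schizont work, issue the BSA recipe for boundaries and the PBS recipe for rhoptries.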